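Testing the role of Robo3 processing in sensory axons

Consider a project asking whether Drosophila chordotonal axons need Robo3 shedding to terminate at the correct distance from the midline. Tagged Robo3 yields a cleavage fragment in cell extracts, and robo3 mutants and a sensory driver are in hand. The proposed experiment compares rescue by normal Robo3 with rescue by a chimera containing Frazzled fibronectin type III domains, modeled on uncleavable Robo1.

This design does not carry over. In culture, the Robo3 chimera remains cleavable and loses detectable binding to RPTP69d, which raises surface Robo3. Failed rescue could therefore falsely implicate shedding.

Instead, locate the cut using receptor tagged at both ends and truncation standards, then alter only nearby residues. Demand reduced fragment / (fragment + full-length), less released ectodomain, preserved Slit and RPTP69d co-immunoprecipitation, and a normal RPTP69d-induced rise in the surface-to-total ratio. This redesign remains unvalidated, so verify resistance in fly neural tissue before interpreting axon positions.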